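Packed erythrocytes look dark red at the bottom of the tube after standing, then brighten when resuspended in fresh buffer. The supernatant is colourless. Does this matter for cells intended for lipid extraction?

No, this is normal, and the cells are fine for lipid extraction. A pellet looks dark because the haemoglobin is densely packed, little light scatters back out, and the cells may be partly deoxygenated. Resuspending them in fresh, aerated buffer increases scattering and reoxygenates the haemoglobin, so they brighten. Neither change affects the membrane lipids, and the colourless supernatant shows there is no appreciable haemolysis.

Carry on with your washes, removing the buffy coat carefully because white cells and platelets contribute their own lipids. Take an aliquot of the well mixed suspension for a cell count or haemoglobin measurement so that you can normalise the results. When you extract, add the solvent gradually while vortexing, since packed cells readily form clumps that trap lipid.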